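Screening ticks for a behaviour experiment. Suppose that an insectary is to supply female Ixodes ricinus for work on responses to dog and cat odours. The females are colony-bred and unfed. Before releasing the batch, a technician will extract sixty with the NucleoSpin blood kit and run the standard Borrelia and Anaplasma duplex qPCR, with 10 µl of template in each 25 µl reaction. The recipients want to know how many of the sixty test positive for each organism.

The origin of a tick determines how its negative result should be read. When females have been removed from dogs or cats, their extracts can shut down either half of this duplex at 10 µl, even if the ticks look flat. Laboratories differ in whether they see this. Anyone testing such ticks should therefore spike their own negatives, count failures for each target, and retest all negatives at 2 µl if that volume removes the failures.

The insectary's females, however, are unfed and were bred in a colony. With this kit and assay, 10 µl is known to work for that material. Reducing it to 2 µl would put only a fifth as much DNA in each well and make light infections easier to miss.

The technician should follow the ordinary procedure. Run each extract in duplicate at 10 µl, with positive controls, extraction blanks and no-template wells. With those controls in order, score each target as detected or not detected, and report the two counts out of sixty.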